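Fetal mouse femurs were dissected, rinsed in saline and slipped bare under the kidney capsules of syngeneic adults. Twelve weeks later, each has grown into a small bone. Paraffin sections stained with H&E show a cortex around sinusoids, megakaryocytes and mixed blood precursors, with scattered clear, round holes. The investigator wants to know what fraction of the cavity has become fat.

Score the holes as adipocytes by ordinary morphology. This follows from how a hole forms: something occupied that spot and either dissolved during processing or failed to stain. In Matrigel grafts, that could be lipid or lingering gel, so perilipin and a lipid stain must decide. These femurs went in bare, which removes gel from the possibilities. Once you exclude endothelium-lined lumens and ragged tears, the smooth, thin-rimmed spaces represent extracted lipid. The fat fraction is therefore their summed area divided by the cavity area, measured at several levels per graft.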